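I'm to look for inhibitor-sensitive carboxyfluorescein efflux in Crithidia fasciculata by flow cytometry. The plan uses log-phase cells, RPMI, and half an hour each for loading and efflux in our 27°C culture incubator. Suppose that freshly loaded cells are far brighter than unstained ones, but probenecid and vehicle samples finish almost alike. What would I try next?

Poor dye entry is the obvious worry, but bright cells after loading would dispose of that. I'm more interested in our borrowing an assay setting from the culture routine. What suits multiplication may leave another activity sluggish, and stopping something sluggish changes little in a short test. If export is slow at 27°C, my vehicle cells would stay nearly as bright as the blocked ones, and I might dismiss a real transport system.

In the related Trypanosoma cruzi, epimastigotes grow at 27°C but show this inhibition much more clearly at 37°C, probably through faster export from controls. For Crithidia that is only a suspicion, and it may tolerate the heat badly.

So I'd pilot 37°C alongside 27°C, titrating probenecid around 7.5 mM and indomethacin around 600 µM, with separate vehicle controls at each temperature. I'd check viability in every warm treatment and save aliquots on ice after loading. If temperature is hiding transport, the warm samples should separate during efflux while the cells stay alive.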